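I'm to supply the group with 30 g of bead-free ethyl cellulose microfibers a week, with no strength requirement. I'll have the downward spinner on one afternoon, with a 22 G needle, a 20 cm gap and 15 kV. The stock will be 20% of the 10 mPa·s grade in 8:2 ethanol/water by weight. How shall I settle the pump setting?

My instinct is to creep up from a familiar value and retreat at the first sign of trouble. That treats a local decline as if it described the whole range. Where supply competes with drying, more supply can change which one dominates, so behavior at moderate rates needn't predict behavior at high ones.

Creeping up would bring me to the clogging near 10 mL/h and send me back to 1 mL/h. At 0.2 g/h I would need 150 hours, the fibers would be beaded, and I'd wrongly declare the job impossible.

The useful window for this recipe is 100–150 mL/h, probably because such flow keeps the tip from drying. The cone withdraws into the needle, the jet steadies, and what lands is porous, bead-free fiber, more uniform than the slow product, with none of the expected puddling.

I'll check the hood, grounding and pump force, then collect for ten minutes each at 1, 10, 30, 60, 100 and 150 mL/h, carrying on through the ugly ones. After vacuum-drying, weighing and electron microscopy, I'll repeat the fastest steady setting that gives separate, unbeaded fibers. If that's 150 mL/h, ninety minutes should cover the week.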